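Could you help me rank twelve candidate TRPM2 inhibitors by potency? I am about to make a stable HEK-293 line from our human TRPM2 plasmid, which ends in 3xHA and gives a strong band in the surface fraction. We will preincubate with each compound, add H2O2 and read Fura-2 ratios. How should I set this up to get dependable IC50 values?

Put a stop codon directly after the first HA repeat before making the line. A C-terminal triple HA almost eliminates human TRPM2's peroxide response and greatly weakens its ADP-ribose currents despite surface delivery, so your curves would mostly describe background calcium signals. One copy recovers most activity. Because complete recovery is unproven, sequence the new plasmid and compare its H2O2 response with untagged and mock controls. Once it responds well above mock, run your dilution series, subtract the mock signal, normalize to vehicle and fit the IC50 values.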